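This method is for testing whether a Drosophila mutation from a mutagenesis screen has a maternal effect on embryos. The unmutagenized parent seems the ideal control, but it can hatch poorly itself. With wild-type fathers at 25°C, a *bw; st* parent stock from the Zuker collection hatches only about half its eggs, while partly outcrossed mutant/TM6 heterozygotes hatch over four-fifths. A mutant's deficit therefore looks about 30 percentage points smaller against the parent, and hatching alone cannot tell you which size is right.

The parent's eggs probably fail at or before the first mitotic cycle. They may arrest after fertilization, or they may never be fertilized. In this stock, setting aside eggs that have not completed cycle 1 removes the staging difference between the controls while leaving a later mutant delay detectable.

Run both parental and balancer heterozygote mothers alongside the mutants, all mated to the same wild-type stock. Score 300 to 400 eggs per genotype, across several collections, after 48 hours at 25°C. Compare the controls with each other first.

If the parent hatches poorly, stage timed embryos. One way is to fix at least 150 eggs per cross after 50 and 90 minutes at 25°C, stain with 0.1 μg/ml DAPI, and leave them in 90% glycerol at 4°C overnight. Count nuclei through cycle 8, using cycle ≈ 1 + log2(nuclei), and estimate later cycles from peripheral nuclei. Include a sperm tail marker to identify unfertilized eggs. Ordinal logistic regression is one way to compare genotypes, testing the three pairwise P values from smallest to largest against 0.0167, 0.025 and 0.05, and stopping at the first failure.

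Analyze the stages with all eggs, then again after removing those that have not completed cycle 1 from every genotype. Report both analyses and the fractions removed. If the controls converge and embryos from mothers carrying two independent mutant alleles still lag behind both, the gene probably has a maternal effect of its own, which you should confirm by transgenic rescue.

The exclusion also discards any mutant effect at or before cycle 1, and it does not show how much hatching loss the mutation causes. If the controls still differ or the mutant's lag disappears, try outcrossing first and retest before claiming an effect.

With other copies of *bw; st*, other parent stocks or other temperatures, include the inexpensive second control anyway, and check hatching before investing in staging. When both controls hatch well, direct comparison with the parent is appropriate. By default, run both controls, and stage embryos with and without cycle 1 eggs when the parent falls short.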